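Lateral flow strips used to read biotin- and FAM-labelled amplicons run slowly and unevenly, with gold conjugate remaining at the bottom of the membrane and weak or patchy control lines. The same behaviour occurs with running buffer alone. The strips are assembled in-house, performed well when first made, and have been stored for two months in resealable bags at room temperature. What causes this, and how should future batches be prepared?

The most likely cause is moisture uptake during storage. Resealable bags let water vapour through, and humidity makes the dried sugar around the gold turn sticky or crystallise, so the conjugate aggregates and releases poorly. It also ages the nitrocellulose, giving slow, uneven wetting. Failure with buffer alone rules out the amplicons, and good performance when fresh suggests that the basic design is sound.

Two other causes are worth considering. The conjugate pad may contain too little sugar or surfactant to survive storage, or the overlaps may have lifted as the adhesive relaxed. To distinguish these, use freshly made buffer to run an old conjugate pad on a fresh strip, and a fresh pad on an old strip. Gold that sticks in the first implicates the conjugate, while slow flow in the second implicates the membrane or wick. If pressing the overlaps restores flow, improve the lamination. Redrying rarely rescues aggregated gold, so replace the affected batch.

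For future batches, dry the striped membrane at 37 °C for at least one to two hours. Apply the conjugate in a low-salt buffer containing about 5 to 10% sucrose or trehalose, 0.5 to 1% BSA and 0.05 to 0.1% Tween 20, and dry it thoroughly at 37 °C or under vacuum. Assemble with overlaps of about 2 mm, ideally below 40% relative humidity, then hold the strips overnight in a desiccator.

Heat-seal them in foil pouches with fresh desiccant and a humidity indicator, packing only a day's supply in each. Without a sealer, use a gasketed jar with plenty of indicating silica gel. Room temperature storage is fine, and any refrigerated pouches must warm up before opening to avoid condensation.

Photograph a blank and a weak positive when each batch is new, and repeat monthly. Keeping a few sealed pouches at 37 to 45 °C for two weeks gives early warning of a poor seal or formulation.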